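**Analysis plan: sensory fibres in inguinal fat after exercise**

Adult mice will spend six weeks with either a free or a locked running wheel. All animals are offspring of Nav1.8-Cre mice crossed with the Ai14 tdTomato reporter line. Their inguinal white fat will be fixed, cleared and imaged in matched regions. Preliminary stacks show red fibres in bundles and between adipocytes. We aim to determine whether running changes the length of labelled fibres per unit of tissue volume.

A hasty report would dismiss these images as undercounts because genetically encoded labels can miss nerves in fat. That concern applies to systemic AAV9-hSyn1, which can skip TH and CGRP axons and is better replaced with EF1α, though mixed findings make a staining check necessary. Our reporter is inherited and uses no virus or hSyn1 fragment. We will therefore trace tdTomato normally, blind to group, divide length by volume, and compare per-mouse means. Cre-negative littermates will define background, routine CGRP staining will confirm sensory labelling, and conclusions will concern Nav1.8-lineage fibres.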